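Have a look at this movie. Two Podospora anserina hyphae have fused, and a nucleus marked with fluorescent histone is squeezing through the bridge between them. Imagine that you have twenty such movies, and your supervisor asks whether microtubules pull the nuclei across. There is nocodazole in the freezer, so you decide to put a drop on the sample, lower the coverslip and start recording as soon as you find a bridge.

How much goes in that drop? Most of you would look up a yeast protocol and say 50 micromolar. But in this fungus, bundles can still be standing at 175. To get rid of them straight away, expect to need about 350, seven times your answer. Go too low, and a nucleus might ride across on a surviving bundle while you write down that microtubules don't matter.

So your first experiment is to watch the tubulin itself. Take a tubulin-GFP strain, step up roughly twofold from 30 to 350 micromolar, and look at bridges after the delay you will really use. Keep the lowest dose that clears them. The evidence is slim and labs have had mixed results, which is why you check my number.

To reach that range, make your stock 33 millimolar. Then 10.5 microliters per final milliliter gives 350 micromolar with about 1.1 percent DMSO, which your controls also get. Mix it fresh and look for crystals. Finally, film both colors, and if nuclei stop, see whether washout restarts them.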